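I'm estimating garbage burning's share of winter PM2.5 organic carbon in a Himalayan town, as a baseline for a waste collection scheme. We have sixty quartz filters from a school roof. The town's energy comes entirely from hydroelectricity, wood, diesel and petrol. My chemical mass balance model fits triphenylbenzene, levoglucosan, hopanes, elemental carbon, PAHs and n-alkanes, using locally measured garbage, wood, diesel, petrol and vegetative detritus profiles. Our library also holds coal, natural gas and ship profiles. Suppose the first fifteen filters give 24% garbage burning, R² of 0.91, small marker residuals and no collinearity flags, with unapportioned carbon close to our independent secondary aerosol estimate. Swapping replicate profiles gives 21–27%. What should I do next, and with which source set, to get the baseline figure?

Begin with what the town burns. Hydroelectricity adds no local combustion carbon, while wood, diesel and petrol each have a locally measured profile, as do garbage and plant debris. Your five sources therefore match the inventory, and the profiles should resemble the emissions reaching the roof.

Could garbage be taking credit for something else? Burning refuse contains paper and plant matter, so it shares levoglucosan with wood smoke. However, triphenylbenzene, associated with burning plastics, helps separate them, and you have neither collinearity flags nor large marker residuals. Swapping replicate profiles moves the answer only three points either way, so it does not hinge on one unusual test fire.

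A high R² alone would not exclude a missing source. More persuasive is that the unapportioned carbon agrees with an independent secondary aerosol estimate, leaving little for another primary source to explain. Marker degradation could bias the fit, but cold conditions and short local transport should limit it, and nothing in the residuals points that way.

What about the spare library profiles? Coal would matter in a town with coal stoves or kilns, but yours uses none, and natural gas and ships have no local role either. Offering the model those profiles could improve the fit by chance while diverting carbon from real sources with overlapping PAHs and hopanes. Being in the library is no reason to include them.

That leaves how the first fifteen filters compare with the other forty-five. If they cover early winter, heavier heating later could lower garbage's share without any change in garbage burning. Completing the set resolves that, although the result will still describe air at the school.

Run the remaining forty-five filters with the same five sources and settings, watching the same fit diagnostics as you go. Calculate the baseline as summed garbage-derived organic carbon concentration divided by summed measured organic carbon concentration across all sixty, and report it with the profile-swap range and the absolute concentration. I am confident in the source set, and moderately confident that the winter figure will land near a quarter.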